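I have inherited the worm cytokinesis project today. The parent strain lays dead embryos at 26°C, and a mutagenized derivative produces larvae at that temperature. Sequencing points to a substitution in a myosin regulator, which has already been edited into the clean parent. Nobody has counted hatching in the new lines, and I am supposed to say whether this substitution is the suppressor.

Ordinarily I would just count at 26°C, but dead embryos there could hide a real improvement. The derivative may have survived with help from other mutations that my lines lack. So I will first take the parent down in half-degree steps until some embryos hatch, since a modest benefit should show there. Then I will compare hatched fractions for parent, derivative and edited lines at every step from there to 26°C, settling those conditions beforehand. If my lines beat the parent only at the cooler settings, I have a partial suppressor.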